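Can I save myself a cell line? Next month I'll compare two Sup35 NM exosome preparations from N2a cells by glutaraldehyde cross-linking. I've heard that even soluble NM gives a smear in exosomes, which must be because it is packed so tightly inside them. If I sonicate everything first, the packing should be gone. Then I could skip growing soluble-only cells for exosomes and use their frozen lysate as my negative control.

I'm treating one possible explanation as settled. Different loading or neighboring proteins could also produce that smear, so sonication might leave it there, and the lysate wouldn't reveal it. Soluble-only exosomes have to stay. I'll cross-link them beside my NM-matched preparations, with and without sonication, using 0.005% glutaraldehyde for 15 minutes at 37°C before detergent, then quench, run SDS-PAGE and blot. Sonication doesn't correct unequal total protein either, so any difference must also hold across doses after I equalize with NM-free vesicles. I'm thawing the control line.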